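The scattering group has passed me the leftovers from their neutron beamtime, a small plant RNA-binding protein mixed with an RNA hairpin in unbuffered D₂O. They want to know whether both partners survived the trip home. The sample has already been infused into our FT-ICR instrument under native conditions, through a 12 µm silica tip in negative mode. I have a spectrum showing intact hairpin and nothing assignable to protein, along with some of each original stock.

I could write "protein degraded", but intact protein could give this very spectrum. D₂O can almost wipe out a protein's negative ions while leaving RNA visible, probably because extra sodium adducts spread the signal over many peaks. An extremely acidic protein might escape, but an RNA binder is a poor candidate. Our resolving power won't put that divided intensity back together.

Above all, I need the same mixture in H₂O. I'll make it from the stocks, alongside versions in about 10, 25, 50 and 90% D₂O, holding concentration and tip size fixed. I'll record both polarities from each tip without retuning, and replicate every condition.

For each partner and polarity, I'll divide the tallest peak's signal-to-noise in H₂O by its value in D₂O. I'll also count sodium adducts, about 22/z apart, or 21/z where sodium displaces deuterium. Isotope broadening costs some signal in either polarity, so the telling result would be a far larger loss in negative mode, with adducts multiplying as D₂O rises.

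If I see that, I'll respray the leftovers from an opening near 1 µm. Then I'll try ammonium acetate and in-source activation around 100 V, adjusted for our source, remembering that activation may separate the partners. I expect only partial recovery, and I won't rely on desalting, since desalted protein is still susceptible.

My report will draw on both solvents and both polarities. Any ratio must come from something independent, such as quantitative NMR, because a basic partner can mask RNA in H₂O. The effect is documented for few analytes and its mechanism is unsettled, so my own series has to show how much it matters on this instrument.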